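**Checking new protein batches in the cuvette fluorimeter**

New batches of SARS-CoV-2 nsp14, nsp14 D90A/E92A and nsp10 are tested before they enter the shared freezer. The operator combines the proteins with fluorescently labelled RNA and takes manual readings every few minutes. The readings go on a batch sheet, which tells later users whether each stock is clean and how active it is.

1. Zero on enzyme-free RNA, because labs disagree, for unknown reasons, on whether D90A/E92A retains activity.
2. Read well past the wild-type plateau, because penultimate 2-aminopurine can lag before rising.
3. Before blaming RNase, test every separately purified subunit alone, mutant included, then paired with its partner at matched concentrations. Activity requiring both supports intrinsic catalysis but cannot exclude wild-type carryover. Comparable activity alone suggests contamination.
4. Check your batch by FRET or gel, since these may show nothing.
5. Record "detected" or "not detected" with conditions and detection limit, since neither outcome is universal.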